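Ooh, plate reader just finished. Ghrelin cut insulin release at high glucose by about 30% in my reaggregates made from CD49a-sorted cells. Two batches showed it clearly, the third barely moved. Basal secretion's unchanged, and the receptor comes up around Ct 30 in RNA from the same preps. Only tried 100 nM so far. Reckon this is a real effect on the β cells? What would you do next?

It's plausibly real, but my bet is that it's indirect, through δ cells. They express much more ghrelin receptor than β cells and respond by releasing somatostatin, which suppresses insulin secretion. CD49a sorting can capture them along with β cells, which could explain a Ct of 30 in bulk RNA. Your third batch may simply have had fewer.

That carryover may not happen in every lab, so check yours first. Run SST and HHEX alongside GHSR on your existing cDNA, and stain spare reaggregates for somatostatin and insulin, comparing the somatostatin-only fraction across batches. Check that third batch's glucose response too, since weak stimulation leaves little to inhibit.

The deciding experiment is high glucose with and without ghrelin, each with and without somatostatin receptor blockade. I'd start with an SSTR2 antagonist such as CYN 154806, at around 100 nM to 1 µM. Confirm that it blocks added somatostatin, and broaden the blockade if it doesn't. Compare ghrelin plus antagonist against antagonist alone, since blockade itself can raise secretion. If ghrelin's effect disappears, somatostatin is the likely mediator. If it survives, look for GHSR in insulin-positive versus somatostatin-positive cells by RNA in situ hybridization and retest with purer β cells.

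Use at least three batches with triplicate wells, and save supernatant for somatostatin measurement. Then try 0.1 to 100 nM ghrelin, plus a GHSR antagonist control, as 100 nM is well above circulating levels. Use fresh aliquots of acylated ghrelin, because deacylation could also explain a flat run.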